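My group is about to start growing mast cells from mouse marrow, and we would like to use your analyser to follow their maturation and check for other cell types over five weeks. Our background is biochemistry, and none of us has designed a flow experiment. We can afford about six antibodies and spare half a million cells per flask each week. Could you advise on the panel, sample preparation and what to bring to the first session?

I would use five antibodies and a viability dye, identifying mast cells as c-Kit and FcεRIα double positives. Check these colours against the analyser's filters with us before ordering:

- c-Kit APC (clone 2B8) and FcεRIα PE (MAR-1) define your population.
- CD49b PE-Cy7 (DX5) helps identify basophils, which are FcεRIα-positive but c-Kit-negative and common early on.
- CD11b FITC (M1/70) flags macrophages and other myeloid cells.
- Ly6G PerCP-Cy5.5 (1A8) identifies neutrophils.
- DAPI excludes dead cells.

Spend the sixth antibody on unlabelled anti-CD16/32 to block Fc receptors, which mast cells carry in abundance. Even after blocking, mast cells can bind antibodies nonspecifically, probably through their granules, so dim CD49b, CD11b or Ly6G on double positives need not mean contamination.

Each week, count the suspension cells and take 200,000 per flask for staining, pooling the remainder for controls. Spin at 300 g for five minutes and resuspend in 100 µL of cold PBS with 2% FBS and 2 mM EDTA. Block for ten minutes, then add antibodies for 25 minutes on ice in the dark. Start at about 1 µg/mL each and titrate. Wash twice, resuspend in 300 µL, filter, and add DAPI at about 0.2 µg/mL just before running them unfixed.

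For the first session, bring:

- Your stained samples, unstained cells and spare buffer.
- Compensation beads stained singly with each labelled antibody. They must capture both rat and hamster antibodies.
- A mixture of live and heat-killed cells with DAPI alone.
- Two controls containing everything except c-Kit or FcεRIα, to position those gates.
- A full stain with CD49b, CD11b and Ly6G replaced by isotype controls (irrelevant antibodies matched for class, dye and concentration, borrowed if necessary). Repeat this weekly and set those three gates above its signal, since omitting an antibody cannot reveal sticking.

We will gate live single cells and record about 20,000. With IL-3, expect a mixture for two weeks and usually over 90% double positives by weeks four to five. Side scatter rises as granules develop, so leave room on that axis and keep the settings fixed. Autofluorescence rises too, so bring unstained cells weekly. If sticking appears, add heparin to every tube's block, at the lowest dose that reduces isotype staining without dimming true positives in fresh marrow.

Double positivity precedes full maturity, so confirm granules with toluidine blue and function with a β-hexosaminidase release assay.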